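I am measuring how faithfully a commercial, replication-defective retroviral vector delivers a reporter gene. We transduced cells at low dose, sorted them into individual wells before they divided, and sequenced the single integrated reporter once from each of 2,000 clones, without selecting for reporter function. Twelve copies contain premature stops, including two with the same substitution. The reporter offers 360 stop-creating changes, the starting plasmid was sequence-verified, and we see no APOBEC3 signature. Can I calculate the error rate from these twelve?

Yes, twelve is the right numerator. Identical stops need merging when a mutant has had the chance to multiply and be sampled repeatedly, as happens during an ongoing infection within one host. Your vector went through a single cycle, and the cells were separated before division. Each sequence therefore records its own transduction, and neither member of the pair can descend from the other.

Your denominator is T = 2,000 × 360 = 720,000 opportunities. Treating all substitutions as equally likely gives μ = 3 × 12/T = 5 × 10⁻⁵ per nucleotide for the cycle. Exact 95% Poisson limits are approximately 2.6 × 10⁻⁵ and 8.7 × 10⁻⁵.

One match is also unsurprising in a collection this large. Twelve mutations form 66 pairs, each with about a 1 in 360 chance of matching, so you expect roughly 0.2 matches, and more if sites differ in mutability. Dropping one would most likely discard a real error. Describe the result as the rate for the whole delivery cycle, since it includes both transcription and reverse transcription.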